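Dear colleague,

Whatever a recovery step leaves behind is missing from your answer, and the amount left can depend on the very condition you are varying.

People extracting bacterial surfactants meet this when they change the acidity. Almost all the product leaves the culture fluid, yet much of it may never arrive in the solvent, probably because it lodges in a protein layer between the two. Weighing the extract then makes a recovery problem look like low production. Now to your project.

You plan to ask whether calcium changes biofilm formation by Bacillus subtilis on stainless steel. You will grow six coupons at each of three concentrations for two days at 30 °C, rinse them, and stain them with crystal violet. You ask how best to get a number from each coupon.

You will need a solvent too, and your variable may alter the material that must give up the dye. Calcium takes the place of acidity, and the biofilm that of the trapping layer. In pseudomonad films on glass, ethanol leaves behind amounts of crystal violet that vary with treatment, so precise, equal readings can hide unequal staining. For your films this is only a suspicion. If calcium tightens their hold, you would underestimate any gain and might report none.

The chemists can adjust their pH, but you can't give up your calcium, so measure the residue. Immerse each coupon in ethanol for an hour, then in an equal volume of 10% acetic acid for another. Read both at 570 nm, with standards in each solvent and uninoculated coupons as blanks. Sum the dye masses, and trust ethanol alone only if its share proves nearly complete or equal at all three concentrations.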